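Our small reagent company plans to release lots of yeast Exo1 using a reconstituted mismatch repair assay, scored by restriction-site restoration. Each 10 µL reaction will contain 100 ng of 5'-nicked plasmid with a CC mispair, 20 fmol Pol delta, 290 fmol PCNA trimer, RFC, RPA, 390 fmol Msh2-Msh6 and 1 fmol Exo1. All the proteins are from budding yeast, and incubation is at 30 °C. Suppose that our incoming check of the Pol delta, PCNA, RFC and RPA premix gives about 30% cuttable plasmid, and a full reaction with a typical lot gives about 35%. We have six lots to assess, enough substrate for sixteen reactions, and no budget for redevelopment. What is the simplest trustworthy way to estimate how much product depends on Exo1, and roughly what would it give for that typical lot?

The tempting estimate is 35 − 30 = 5 percentage points, but that works only if the premix background is unchanged in the full reaction.

Your premix probably restores the site by strand displacement. RFC loads PCNA at the 5' nick, and Pol delta copies through the mispair without any excision. Already cuttable substrate could contribute, although 30% would be a very poor preparation.

The full reaction adds both Exo1 and Msh2-Msh6, and the latter need not be a bystander. It binds DNA and PCNA, and at 390 fmol it exceeds your 290 fmol of PCNA trimer and dwarfs your 20 fmol of polymerase. It could therefore hinder displacement while still allowing the easier filling of an Exo1-made gap. Weak recognition of CC does not rule this out, because PCNA binding needs no mispair. The 30% and 35% could thus arise largely by different routes.

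Omitting Msh2-Msh6 would not give a valid blank either, since displacement would continue and Exo1 can act at nicks unaided. The informative comparison changes only Exo1, and it needs no redevelopment.

I would make one master mix containing Msh2-Msh6, run the six lots in duplicate, and run four blanks with Exo1 storage buffer in place of enzyme. That uses 6 × 2 + 4 = 16 reactions. Subtract the mean blank from each lot's mean to obtain the net Exo1-dependent product.

Your present figures cannot fix that value, but I expect the blank to fall well below 30%. My rough guess is 5 to 15%, which would give the typical lot between 35 − 15 = 20 and 35 − 5 = 30 points. I am confident in the control, but only moderately confident in that range, because the suppression is inferred. If the blank stays near 30%, the answer really is about 5 points, and you should not release lots on that difference unless it clearly exceeds the replicate scatter.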